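A test that can be passed partway through a process will count some failures as successes. In assays of cohesin, a protein ring that encircles DNA, any DNA that survives cold salt washes is scored as loaded. But an unfinished complex also holds DNA through those washes, so loading is overestimated. Only prolonged warm salt tells the two apart.

Similarly, Pseudomonas colonies that clear milk agar are scored as contributing fully to the population's digestion of protein. Clearing mainly shows one enzyme, however, and growth needs a second. Mutants that borrow the second from their neighbours still pass. Each assay leaves a necessary step untested.

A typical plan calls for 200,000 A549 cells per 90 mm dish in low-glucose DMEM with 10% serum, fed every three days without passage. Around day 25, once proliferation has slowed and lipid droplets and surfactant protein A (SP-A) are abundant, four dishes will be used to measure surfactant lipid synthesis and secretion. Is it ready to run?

Like retained DNA or a clear halo, these criteria stop short of the finished job. Storing lipid and making one protein do not require a cell to synthesise and release surfactant phospholipids, so the plan risks reporting a failing culture's output as the mature rate.

In this system, the late signs accompany metabolic decline and substantial death, probably from crowding. Phosphatidylglycerol synthesis dwindles to almost nothing by day 25, whereas secretion per unit protein peaks around day 7, a timing that rests on limited evidence. A stricter test would expose the loss but could not recover the output, so move the harvest.

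1. Seed and feed as planned.
2. On day 5, change to serum-free medium with 0.5 µCi/mL carbon-14 acetate.
3. Collect medium and cells on day 7. If phosphatidylglycerol synthesis is the priority, consider labelling from day 2 to day 4.
4. Check an unlabelled well with annexin V and propidium iodide.
5. Separate cellular lipids by thin-layer chromatography, and report secretion as total lipid counts in the medium divided by cell protein.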